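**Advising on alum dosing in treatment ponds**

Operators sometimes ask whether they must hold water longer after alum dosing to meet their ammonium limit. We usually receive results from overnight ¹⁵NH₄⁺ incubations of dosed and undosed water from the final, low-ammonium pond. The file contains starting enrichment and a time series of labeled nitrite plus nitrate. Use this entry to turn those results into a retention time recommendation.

1. Do not extend retention on a 10–15% deficit from this file alone. Pond communities release unlabeled ammonium, and unequal dilution of the tracer can create such a deficit despite excellent replication and linear fits.
2. Repeat both treatments, sampling four times from zero. Where possible, measure ammonium's ¹⁵N fraction and divide the labeled product's accumulation rate by its time average, because that reflects what the oxidizers actually consumed.
3. Include bottles with ¹⁵NO₂⁻ and unlabeled ammonium, matching nitrogen additions across sets, for an estimate independent of ammonium labeling. Measure amounts and labeling of nitrite and nitrate, clearing nitrite from nitrate samples with sulfamic acid.
4. Calculate nitrite oxidation as N = Δ[¹⁵NO₃⁻] / (f × Δt), where f is nitrite's mean labeled fraction. Ammonia oxidation equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. Verify that nitrate gains the label nitrite loses, since other pathways invalidate this balance.
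5. Base retention advice on the corrected or independent rates, comparing first-order constants if ammonium is subsaturating. Otherwise the operator may sacrifice capacity for a slowdown that never occurred.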